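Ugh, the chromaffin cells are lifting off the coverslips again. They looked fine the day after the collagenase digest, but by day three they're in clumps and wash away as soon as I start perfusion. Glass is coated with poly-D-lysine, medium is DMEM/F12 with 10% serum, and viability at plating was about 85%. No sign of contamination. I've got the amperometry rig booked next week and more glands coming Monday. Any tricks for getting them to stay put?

I'd change the coating first, to collagen or to laminin over poly-D-lysine. Cells that attach and then clump by day three are usually gripping each other better than the glass, and 85% viability is fine.

- Start with clean glass, since residues spoil any coating. Soak coverslips in 1 M HCl for several hours, rinse thoroughly and sterilise in ethanol. Apply fresh 0.1 mg/mL poly-D-lysine for an hour and rinse three times with water. Add laminin at 10 to 20 µg/mL for two hours at 37 °C and keep it wet, or use rat tail collagen I at about 50 µg/mL.
- Crowding and leftover aggregates are the next suspects. Strain the suspension through 70 µm mesh and plate about 20,000 to 50,000 cells in a drop on each 12 mm coverslip. Allow one to two hours in the incubator before gently topping up, then change only half the medium at a time.
- Overdigestion or enzyme carryover can weaken attachment without killing cells. Wash two or three times, and shorten the digest if the trouble began with a new collagenase lot.
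- If the clumps sit on flat, spreading cells, fibroblasts may be pulling them off. Preplate on plastic for one to two hours, collect the unattached cells, and add 5 to 10 µM cytosine arabinoside to the culture.

Clean the glass before Monday, then compare your current coating with both alternatives at two densities. Perfuse a spare from each on day two. If only the new coatings hold, it was the surface, whereas failure everywhere points to the digest or the flow. Ramp up slowly to 0.5 to 1 mL/min, with the inlet aimed away from the cells and no bubbles in the line.

To protect your booking, record on days one and two, before lifting starts. If they're still fragile, use a static bath and stimulate with a gentle puffer pipette.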